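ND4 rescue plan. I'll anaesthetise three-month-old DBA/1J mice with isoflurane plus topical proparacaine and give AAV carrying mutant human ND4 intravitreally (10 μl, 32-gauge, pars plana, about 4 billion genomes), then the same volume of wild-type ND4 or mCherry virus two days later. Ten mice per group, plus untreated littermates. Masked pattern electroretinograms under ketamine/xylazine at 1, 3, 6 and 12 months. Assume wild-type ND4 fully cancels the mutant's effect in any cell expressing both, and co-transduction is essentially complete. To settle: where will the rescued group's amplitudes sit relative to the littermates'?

Your assumptions take care of the mutant gene once both vectors reach a cell, so I would follow the fluid that carries them. A mouse vitreous holds roughly 5 μl, and usual injections are about 1 to 2 μl. Your 10 μl is around twice the volume of the compartment receiving it.

Much of it will reflux along the needle track, making the retained dose uncertain. Even granting complete co-transduction, forcing in that volume will sharply raise intraocular pressure, potentially stopping retinal perfusion and causing detachment, bleeding or lens damage. Leakage relieves some pressure, but unpredictably, and you repeat the insult two days later.

The pattern electroretinogram depends on healthy ganglion cells and clear optics, so it is sensitive to exactly these injuries. Wild-type ND4 cannot restore cells lost to the injection, and untreated littermates experience none of this. The mCherry group shares the injury, but severe damage could push both injected groups towards the noise floor and hide the rescue.

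I would expect the rescued group's amplitudes to sit below the littermates', probably substantially and variably, from one month onwards, with a lasting deficit despite perfect molecular rescue. They may still exceed the mCherry group's as the mutant phenotype develops. Check whether 10 μl is a transcription error, and reduce each injection to about 1 μl, which needs roughly 4 × 10¹² genomes per mL for your dose. Add a group injected twice with control vector, and use that as the benchmark for full rescue.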